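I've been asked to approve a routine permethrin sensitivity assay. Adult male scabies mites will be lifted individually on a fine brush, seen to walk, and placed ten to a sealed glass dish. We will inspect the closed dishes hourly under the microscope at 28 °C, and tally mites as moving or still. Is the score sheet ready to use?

My sheet recognises only whole animals. Any tally with such a narrow picture of its target runs low if some of the target turns up looking different. That is a real problem in diagnostic scrapings, where blades chop mites and hatching leaves broken shells. Those pieces are often present without an intact mite or egg, so they need their own definitions and recording categories, or positive slides get missed.

But something has to produce the pieces, and I can find nothing here that would. Each animal enters the dish whole and walking, and no blade touches it afterwards. Males lay no eggs, so there will be no shells. A mite killed by permethrin is still a recognisable mite, and belongs in my "still" column.

The two columns cover what these dishes will contain. I'll approve the sheet and run the hourly counts as written.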